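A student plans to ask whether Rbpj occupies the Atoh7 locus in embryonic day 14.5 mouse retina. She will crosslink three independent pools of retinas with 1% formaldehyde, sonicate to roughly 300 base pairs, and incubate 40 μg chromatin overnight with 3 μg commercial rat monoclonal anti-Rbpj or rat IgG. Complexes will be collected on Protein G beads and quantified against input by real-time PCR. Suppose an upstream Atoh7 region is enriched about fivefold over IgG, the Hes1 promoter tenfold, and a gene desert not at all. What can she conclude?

Chromatin immunoprecipitation measures whether a DNA region is preferentially recovered with a protein, so the result depends on its comparisons. Rat IgG accounts for chromatin sticking to antibody and beads. The unenriched gene desert shows that the Rbpj antibody is not simply collecting more chromatin everywhere. Tenfold enrichment of Hes1, a well-established Rbpj target, shows that the assay recovers the expected sites. Against those controls, fivefold enrichment from three independent pools is a convincing signal.

Could the antibody be recognising something else? General stickiness should also have raised the gene desert. A misleading result would require the monoclonal to recognise a second protein bound selectively at Atoh7 while behaving as expected at both control loci. Nothing here suggests that, and it is too unlikely to change the interpretation.

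With fragments of roughly 300 base pairs, the signal places Rbpj within a few hundred base pairs of the amplicon. It is an average over the retinal cells sampled, so the weaker enrichment than at Hes1 could reflect occupancy in fewer cells or for less of the time. Whether binding activates or represses transcription is a separate question, since Rbpj can do either.

She can conclude that Rbpj occupies the upstream Atoh7 region in embryonic day 14.5 mouse retina.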